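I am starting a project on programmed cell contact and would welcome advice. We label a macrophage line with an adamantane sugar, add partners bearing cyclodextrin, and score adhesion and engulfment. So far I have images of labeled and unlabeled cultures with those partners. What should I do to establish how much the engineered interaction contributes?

First find out what labeling does on its own, because adamantane can activate macrophages and inflate your comparison. In RAW 264.7 cells, expect 400 µM Ac4ManNAda for 48 hours to increase CD11b and raise CD86 and F-actin about as much as lipopolysaccharide (LPS) does. Nitric oxide stays at baseline, so a negative Griess assay cannot reassure you.

1. Leave out cyclodextrin and compare vehicle, your reagent, amantadine and adamantanecarboxylic acid (up to 800 µM), fivefold more ManNAc than reagent, and dose-matched Ac4ManNAc. Include 100 ng/mL LPS for 24 hours.

2. Divide each marker's fluorescence by the vehicle value. If the free tags raise it and the plain sugars do not, suspect the cage.

3. Offer a single labeled batch unmodified, cyclodextrin-bearing and amantadine-preblocked partners. Recognition is cyclodextrin-partner capture minus unmodified-partner capture, and blocking should erase much of it. This is your key number.

4. Report activation separately as labeled minus unlabeled capture of unmodified partners.

These expectations rest on one cell line, so verify them in yours and test the reagent for endotoxin.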